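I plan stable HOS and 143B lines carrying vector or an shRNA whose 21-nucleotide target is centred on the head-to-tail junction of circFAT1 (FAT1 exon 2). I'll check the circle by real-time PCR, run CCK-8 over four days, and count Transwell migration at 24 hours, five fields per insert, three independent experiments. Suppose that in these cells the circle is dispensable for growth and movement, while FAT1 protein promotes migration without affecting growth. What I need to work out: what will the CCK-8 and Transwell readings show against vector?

An shRNA is processed into a guide that directs Argonaute 2 to cut its target opposite guide positions 10 and 11. Efficient cutting needs nearly continuous pairing through the seed and across that central region. The circle supplies all 21 matching nucleotides because the end of exon 2 is joined to its start.

Could the guide also deplete linear FAT1 mRNA? That would matter here, since losing the protein would reduce migration and make the circle look responsible. In the mRNA, however, the two halves of the target lie at opposite ends of the exon, each next to a different sequence. Each offers only about ten or eleven matching bases, with pairing breaking down around the cutting position. One half can match the seed, but a lone seed match outside the 3′ untranslated region usually represses very weakly. Substantial knockdown would need the neighbouring exon to reproduce much of the missing half by chance, which is unlikely. Centring the target on the junction should therefore spare FAT1 protein.

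Real-time PCR should show less circFAT1, but these cells do not need it for either behaviour. In both HOS and 143B, the CCK-8 curves should overlap those of the vector controls across all four days, and the 24-hour Transwell counts should match vector within the normal scatter of the three experiments.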